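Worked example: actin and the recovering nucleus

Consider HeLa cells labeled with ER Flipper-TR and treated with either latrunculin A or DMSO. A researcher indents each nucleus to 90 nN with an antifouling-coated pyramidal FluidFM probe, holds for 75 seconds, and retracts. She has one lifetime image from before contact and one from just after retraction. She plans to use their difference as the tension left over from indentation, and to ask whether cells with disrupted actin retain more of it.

Her difference combines two events. Indentation raises lifetime, and removing a pyramid tends to raise it again, at both the envelope and the ER. What she calls leftover tension probably includes fresh stress from withdrawal. Coating does not prevent this, and the suggestion that membrane drags on the tip remains untested.

The main remedy is to repeat the experiment with a cylinder sharpened to a 50° bevel, with a 1 µm aperture. Its load is more local, and its removal leaves lifetime unchanged or slightly reduced. Actin disruption may then show up as a higher envelope lifetime than in DMSO, even where pyramids show no difference. Any pyramids kept for comparison should be of similar stiffness.

She first locates puncture by stepping through forces, approaching at 1 µm/s. It is likely near 10–50 nN for the cylinder, where envelope lifetime may dip, and near 50–100 nN for the pyramid, where it may not. A 150 nN setting should be assumed to penetrate.

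Keeping her 75-second hold and a single retraction speed, she records 25-second images: one at baseline, three in contact, one immediately after withdrawal and one about five minutes later. She segments the envelope, ER and contact site, then takes the long component of a two-exponential reconvolution whose short component is fixed within each image.

For a given cell and region, call the baseline A, the last contact value B and the first retracted value C. Her original measure splits as follows:

C − A = (B − A) + (C − B).

The first term measures loading and the second measures withdrawal. She compares each between treatments and never fits a positive C − B as passive relaxation. She also tests it against untouched cells for drift, and against cells held down equally long for creep.

Because the dye senses lipid packing, the mechanical interpretation stays provisional. The behavior has not been widely tested, so a pilot should determine its magnitude and persistence on her instrument.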